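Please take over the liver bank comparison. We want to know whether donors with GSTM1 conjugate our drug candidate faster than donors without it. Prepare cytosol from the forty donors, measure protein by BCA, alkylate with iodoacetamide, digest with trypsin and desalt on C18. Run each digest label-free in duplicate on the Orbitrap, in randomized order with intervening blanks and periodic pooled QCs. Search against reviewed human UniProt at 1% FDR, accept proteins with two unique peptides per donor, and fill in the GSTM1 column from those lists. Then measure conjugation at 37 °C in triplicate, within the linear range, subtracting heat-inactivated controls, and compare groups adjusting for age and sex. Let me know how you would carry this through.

Everything in this comparison rests on the GSTM1 column. Roughly half of people in many populations lack the gene entirely, so I expect about twenty donors per group, and a handful of wrong assignments could noticeably blur a difference.

My first thought is that the instrument might miss true carriers. However, GSTM1 is abundant in liver cytosol. At a rough 0.1 to 1 percent of protein, a one-microgram injection holds about 40 to 400 femtomoles, far above an Orbitrap's detection limit. Missed carriers should be uncommon unless a sample is degraded.

That abundance makes the opposite error more troubling. Carryover of just 0.1 percent would leave roughly 40 to 400 attomoles, which can still be identified. The blanks reduce and reveal column carryover, but they cannot catch traces transferred during homogenization or desalting. A list would score such a trace the same as a thousandfold larger signal.

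Donors without GSTM1 also retain related enzymes, including GSTM2 and GSTM4, which share roughly 80 to 90 percent of its sequence. Requiring unique peptides helps, but uniqueness is judged against the database, and variant or modified peptides from a relative can be misassigned. A global 1 percent FDR does not guarantee that error rate for this particular family. Two peptides could therefore put a deleted donor among the carriers, and duplicate injections would repeat the mistake.

The activity assay worries me less. Heat-inactivated controls account for spontaneous reaction with glutathione, and working in the linear range guards against substrate depletion. Other transferases may conjugate the candidate, but that is part of the answer we want.

I would make one change: fill the GSTM1 column using a deletion-specific PCR assay on each donor's liver DNA, with an internal amplification control, keeping the proteomics as supporting evidence of expression. The conjugation comparison can then run as written. I am moderately sure the lists would misclassify some donors, and confident that genotyping largely removes that risk.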